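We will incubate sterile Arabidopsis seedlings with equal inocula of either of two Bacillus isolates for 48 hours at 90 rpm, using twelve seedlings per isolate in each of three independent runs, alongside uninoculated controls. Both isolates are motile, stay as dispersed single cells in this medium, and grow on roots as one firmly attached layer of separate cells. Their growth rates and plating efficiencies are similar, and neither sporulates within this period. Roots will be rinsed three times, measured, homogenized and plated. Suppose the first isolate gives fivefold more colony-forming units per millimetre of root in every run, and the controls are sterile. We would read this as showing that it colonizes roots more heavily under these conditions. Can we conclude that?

The claim is a modest one, that the first isolate puts more living cells on a given length of root under these conditions. If so, plating should give the result described. The question for review is whether equally colonized roots could give it too.

The likeliest route with Bacillus would be a difference in how many cells make one colony. If the second isolate formed chains or matrix-bound clumps, it could be undercounted severalfold. However, both are single cells in the medium and separate cells on the root, which is the population being counted. Neither sporulates, so selective survival of spores during grinding is excluded, and their plating efficiencies are similar.

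Rinsing could also mislead, either by stripping one isolate or by carrying over free cells of the other. Both attach firmly, which answers the first concern. As for the second, equal inocula and similar growth rates should give comparable suspensions, and three rinses at even thirtyfold dilution each would reduce carryover more than twenty-thousandfold. Firm attachment might impede recovery, but the root itself is homogenized and plated, so cells need not let go to be counted. A single layer of separate cells also offers no thick biofilm to resist dispersal.

The denominator deserves a look, since Bacillus can alter root growth. To create the whole effect from equal bacterial totals, one set of roots would have to be a fifth as long after only 48 hours, which would be obvious in the lengths being recorded. More root hairs might offer more surface, but that would be a reason for heavier colonization per millimetre and would leave the claim intact. Finally, sterile controls argue against contamination, and the same difference in three independent runs makes a chance batch effect unlikely.

None of these alternatives credibly accounts for a consistent fivefold gap. I would proceed as planned and, given that result, accept that the first isolate colonizes roots more heavily under these conditions.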